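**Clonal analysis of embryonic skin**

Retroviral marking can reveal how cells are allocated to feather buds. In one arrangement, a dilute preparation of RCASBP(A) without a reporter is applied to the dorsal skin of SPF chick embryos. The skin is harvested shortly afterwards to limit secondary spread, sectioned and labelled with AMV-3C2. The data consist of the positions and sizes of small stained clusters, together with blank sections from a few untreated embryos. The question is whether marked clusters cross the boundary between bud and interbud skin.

Stained clusters form wherever neighbouring cells contain the Gag protein p19, whether it comes from the vector or from proviruses the bird inherited. Endogenous expression is common in SPF embryos and can mimic clones of just two or three cells. When true infections are deliberately sparse, even a few such clusters distort the result. Blank flockmates offer no guarantee, because expression varies between embryos. Its frequency in skin is unknown, as the limited evidence comes from heads.

Clusters should therefore be identified by envelope subgroup, which is A for this vector and E for the endogenous loci.

1. Stain about every fifth section of untreated embryos for Gag, retaining positive tissue as a specificity control.
2. Prepare an in situ probe restricted to the A-specific regions of gp85, or obtain A-specific antiserum.
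3. Confirm that the reagent labels known infected skin but leaves the untreated Gag-positive tissue negative. With chicken antiserum, also run a secondary-only control.
4. Score boundary crossings only for envelope-positive clusters.

This approach cannot distinguish a subgroup E vector from the endogenous loci.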